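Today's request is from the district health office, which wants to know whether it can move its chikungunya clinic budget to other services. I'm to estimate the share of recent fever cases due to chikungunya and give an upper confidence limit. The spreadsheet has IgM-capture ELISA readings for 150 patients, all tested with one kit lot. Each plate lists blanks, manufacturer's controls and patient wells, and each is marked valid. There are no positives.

The arithmetic is tempting: with zero events, the approximate 95% upper limit is 3/n, or 2%. But that limits the share who test positive. Ignoring false positives, apparent prevalence = true prevalence × sensitivity. If sensitivity collapsed, I'd get zero in the middle of an outbreak, and testing more people wouldn't help.

Nothing in this file excludes that. Manufacturers sometimes use biotinylated IgM for positive and cutoff controls, and it gives a signal whether or not the antigen and detection antibody work. I need evidence from real chikungunya IgM.

I'll ask the lab what the controls are made of and request a retest, with an independently confirmed weak positive serum and a negative serum on each plate. Only plates that detect the known positive will enter my denominator. If the lab lacks such serum, or the lot misses it, the samples should go to a reference laboratory.

Then I can calculate the proportion, noting that patients sampled very early may not yet have had IgM. Meanwhile, I'll tell the office that these data cannot yet justify moving the money.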